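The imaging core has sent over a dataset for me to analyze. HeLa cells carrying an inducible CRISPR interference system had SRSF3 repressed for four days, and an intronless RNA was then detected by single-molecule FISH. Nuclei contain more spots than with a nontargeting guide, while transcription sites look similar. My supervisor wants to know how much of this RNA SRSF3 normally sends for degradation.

I could subtract the control counts, but that would credit every extra molecule to direct targeting. SRSF3 siRNA in HeLa also reduces NEXT, the exosome adaptor built from RBM7, ZCCHC8 and MTR4. Days of CRISPR repression could well do the same, and a spot looks identical whichever way the RNA escaped decay. The evidence I know is from siRNA westerns, so I should test our line.

I'll request matched day-four lysates for both guides and probe all three subunits, SRSF3, RRP40 and a loading control, with diluted control lanes for quantification. I also want nuclear qPCR for a promoter upstream transcript, with RRP40 depletion as a positive control. If that rises too, decay is probably impaired more widely.

I'll count cytoplasmic spots as well, because reduced export could fill the nuclei.

If NEXT is down, or nobody can supply lysate, I'll report the accumulation without assigning a directly targeted share, and explain why. To get closer to that number, I'd propose measuring decay of a binding-site mutant in cells with SRSF3 left on.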